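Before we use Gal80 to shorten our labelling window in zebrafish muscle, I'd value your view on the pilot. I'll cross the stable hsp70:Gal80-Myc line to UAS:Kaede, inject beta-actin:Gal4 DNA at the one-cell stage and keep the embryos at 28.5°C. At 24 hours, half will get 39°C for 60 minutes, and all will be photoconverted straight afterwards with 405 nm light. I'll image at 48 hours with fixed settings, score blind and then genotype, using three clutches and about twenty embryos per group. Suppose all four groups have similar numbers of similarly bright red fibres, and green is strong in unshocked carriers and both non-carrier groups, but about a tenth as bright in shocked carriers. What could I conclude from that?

I start with what the colours report. Red is Kaede made before conversion, while green at 48 hours is mostly Kaede that matured afterwards. If Gal80 did nothing, shocked carriers would turn as green as shocked non-carriers.

Could hsp70 leak at 28.5°C and start repression early? A leak large enough to matter would reduce red in carriers and green in unshocked carriers. Neither happens, so I can dismiss it here.

Could heat damage or uneven delivery of the Gal4 DNA hide the green? Shocked non-carriers stay bright, and the similar number and brightness of red fibres show comparable starting expression and fibre survival. Neither plausibly explains a tenfold drop confined to shocked carriers.

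I also wouldn't read the remaining tenth as failed repression, since existing Kaede mRNA, immature protein, incomplete conversion and the time needed to make Gal80 can all contribute.

I'd conclude that heat-induced Gal80 strongly represses further Gal4-driven expression in these fibres, cutting new Kaede accumulation between 24 and 48 hours by roughly 90%, with no appreciable repression beforehand. That supports using it to shorten the labelling window, although this single endpoint doesn't give the exact shut-off time or show that repression lasts beyond 48 hours.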